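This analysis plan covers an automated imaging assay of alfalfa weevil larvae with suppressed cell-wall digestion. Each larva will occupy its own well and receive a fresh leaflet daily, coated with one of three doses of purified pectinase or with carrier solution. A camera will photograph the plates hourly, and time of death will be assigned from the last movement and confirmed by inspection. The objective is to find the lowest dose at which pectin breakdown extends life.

Treatments. Every active dose will be paired with the same mass of heat-inactivated enzyme and of serum albumin. Raising the enzyme dose also raises the supply of accessible protein, and larvae that extract little from leaf cells can benefit from very small amounts. A rising dose-response curve against carrier therefore cannot establish catalysis. A galacturonic acid arm will test the product's nutritional value. All arms will share one wetting agent and be randomized within plates.

Expected survival. Both protein controls are assumed to lie between carrier and the corresponding active dose. Support for this is limited to one species, plant and dose, so a pilot will check each level. Until then, the planning values are 35% for carrier, 85% for active enzyme and 60% for the protein controls.

Sample size. For final survival proportions p₁ and p₂, each arm requires n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², giving 80% power per comparison at two-sided α = 0.05. This means 47 larvae for the catalytic contrast and 59 for the protein contrast. Controls at 50% or 70% would raise the larger requirement to 167 or 118. We will use 167 because a 15-point gap matters. With one larva per well, the housing multiplier 1 + (m−1)ρ, for m animals with correlation ρ, equals one.

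Quality checks. Assays must confirm that heated enzyme is inactive and that active enzyme functions in the coating and in the gut.

Analysis. A Cox model will be stratified by plate. The primary contrast is active versus inactivated enzyme at equal mass, tested from the highest dose downward and stopping at the first nonsignificant result. Albumin versus carrier will estimate the general protein benefit. Active enzyme versus carrier will be reported only as the combined effect.

Interpretation. An advantage of inactivated enzyme over albumin will trigger checks for residual activity and contaminants. Rescue by protein without rescue by galacturonic acid will be read as suggesting that the enzyme releases cell contents.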